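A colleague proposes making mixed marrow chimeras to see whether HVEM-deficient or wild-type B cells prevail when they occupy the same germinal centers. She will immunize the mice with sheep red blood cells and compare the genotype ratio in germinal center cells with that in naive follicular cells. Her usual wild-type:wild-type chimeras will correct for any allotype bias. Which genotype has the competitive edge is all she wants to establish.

The standard analysis reduces each mouse to a relative enrichment, and its weakness is that it cannot say which population changed. That matters when someone claims that the mutant itself proliferates more or is selected poorly. Wild-type B cells can divide less in the company of HVEM-deficient cells, producing most of a division gap, and can show an affinity-improving mutation at increased frequency. Claims of that kind require each population's own response to be compared with its counterpart in control mixes.

Her question, however, is only who wins. A genotype that gains ground because its rival slows has still won, so the relative measure answers her fully. She should carry it out as follows.

1. Make similar numbers of test and control chimeras, with the same reference marrow, allotype arrangement, ratio and cell dose. After reconstitution, immunize and harvest both groups together.

2. In every mouse, measure the ratio of test cells to reference cells among germinal center B cells and among naive follicular B cells. The test cells are knockouts in one group and wild-type littermate cells in the other.

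3. Divide the germinal center ratio by the follicular ratio and take the logarithm. This allows for uneven reconstitution and puts gains and losses on a symmetric scale.

4. Subtract the control group's mean from the knockout group's mean to remove any advantage associated with the marker or reference strain.

5. Calculate a confidence interval, using animals as replicates and experiments as blocks. An interval wholly above zero favors the knockout, one wholly below favors wild type, and one spanning zero leaves the winner unresolved.

The plan needs no additional measurements. She should proceed as proposed and describe the result as competitive fitness relative to wild-type cells in shared germinal centers.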